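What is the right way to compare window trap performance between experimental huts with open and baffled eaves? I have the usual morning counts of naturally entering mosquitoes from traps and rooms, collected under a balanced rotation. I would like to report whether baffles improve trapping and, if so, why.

Best answer: Most people would test trap/(trap + room) and credit any increase to diverted escapees. But a falling room count also raises that fraction, and neither rotation nor significance distinguishes the two. Model the trap count, room count and total separately, with configuration, hut, sleeper and date as predictors, and inspect the ratios and intervals. Suggest diversion only when trap numbers increase without the total declining. When the room's decline explains the change, say so, offering hindered entry as one possibility. Results across sites are mixed, so confirm which applies at yours.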